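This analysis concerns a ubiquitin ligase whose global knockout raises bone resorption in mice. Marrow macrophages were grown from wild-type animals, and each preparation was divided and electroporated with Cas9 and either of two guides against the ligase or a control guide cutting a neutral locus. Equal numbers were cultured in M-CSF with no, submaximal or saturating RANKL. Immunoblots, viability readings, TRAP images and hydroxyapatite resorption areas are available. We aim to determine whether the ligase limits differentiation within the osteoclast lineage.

Differences between osteoclast cultures arise from the cells' genotype and from whatever they experienced before harvest. When marrow is taken from a body-wide knockout, the two are confounded. The mutant environment may prime or enrich precursors enough to produce the entire phenotype, even in defined medium.

Here, the donors were wild type and the gene was disrupted after each preparation was divided. Edited and control cells therefore share the same history in the animal. The ordinary paired comparison answers the question, and we will proceed as follows.

1. We will confirm protein loss for each guide and check that viability is comparable with the cutting control.
2. We will check that wells without RANKL contain essentially no osteoclasts.
3. A reader blinded to the guide will count TRAP-positive cells with at least three nuclei. The count at submaximal RANKL will be the primary outcome, because saturation could conceal an increase.
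4. We will average replicate wells, so that each donor contributes one value per condition.
5. For each guide, we will subtract the control value from the edited value within each donor. The 95% confidence interval will be the mean difference plus or minus t × s/√n, where s is the standard deviation of the differences, n is the number of donors, and t is the critical value for n − 1 degrees of freedom.
6. We will repeat the calculation for resorbed area and for saturating RANKL as secondary outcomes.

An increase with both guides will be reported as support for a cell-intrinsic restraint on differentiation. A narrow interval around zero despite efficient editing will count against such a role under these conditions, while a wide interval will be called inconclusive. The conclusions will cover differentiation from the macrophage stage onward in culture.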